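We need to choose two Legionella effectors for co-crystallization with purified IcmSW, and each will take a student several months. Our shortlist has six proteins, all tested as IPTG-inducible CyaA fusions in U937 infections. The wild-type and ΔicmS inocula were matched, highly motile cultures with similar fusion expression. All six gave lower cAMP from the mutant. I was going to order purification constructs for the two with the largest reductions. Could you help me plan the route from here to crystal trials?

Hold the order until you have retested the shortlist with younger cultures. By the motile stage, ΔicmS bacteria are degrading DotL, the coupling protein that independent effectors also rely on. Your matched wild type is spared. All six signals could therefore drop without all six proteins using IcmSW, and a student could spend months pursuing a complex that never forms.

1. Blot both strains hourly for DotL to establish when they diverge.
2. Induce during early exponential growth for approximately 2.5 hours, and **harvest in late exponential phase, before the mutant loses DotL**. The apparatus can already export your fusions.
3. Wash, centrifuge equal inocula onto U937 cells, and quantify cAMP after an hour. Include RalF, SdeA and a secretion-deficient strain.
4. Subtract the secretion-deficient signal throughout and take mutant-to-wild-type ratios. Accept the run when independent RalF is near one and dependent SdeA is far lower.

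The size of the earlier bias is unknown, so choose from the new ratios alone. Take candidates that remain strongly impaired into a binding assay with purified IcmSW, then start crystal trials with two that bind.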